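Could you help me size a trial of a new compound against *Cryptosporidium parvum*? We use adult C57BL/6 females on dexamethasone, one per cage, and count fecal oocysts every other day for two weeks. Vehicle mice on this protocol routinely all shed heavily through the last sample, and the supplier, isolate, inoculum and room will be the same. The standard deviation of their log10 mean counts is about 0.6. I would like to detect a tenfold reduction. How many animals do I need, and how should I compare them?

Each count reflects how well the infection took in that mouse, what the treatment did to it, and daily variation in the pellets. Housing can affect the first of these. Immunosuppressed adults kept alone may shed much less often and less heavily than those kept in fours, leaving a drug little to reduce. That is a concern when a lab moves to individual cages or borrows planning figures from grouped animals.

Your vehicle mice already shed reliably while living alone, and your variance comes from that same arrangement. Keep your housing and run an ordinary two-arm trial.

1. Calculate the mice per arm as n = 2(1.96 + 0.84)²σ²/Δ², for 80% power at a two-sided 5% level. With σ = 0.6 and Δ = 1 log10 unit, this gives about six, or seven after allowing for the t distribution.

2. Allow for treated mice being more variable. At σ = 0.8 you would need about twelve per arm, which is the safer choice. Add your usual allowance for losses. With one animal per cage, no inflation for clustering is needed.

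3. Order one shipment, and randomize individual mice to compound or vehicle. Mix the arms across the rack.

4. Collect pellets from every mouse on your usual schedule, and count coded samples. Confirm a subset, including negatives, by quantitative PCR.

5. Average each mouse's counts over a window chosen in advance, retaining zeros, and calculate log10(mean + 1).

6. Confirm that the vehicle arm shed as it normally does, as you would in any efficacy trial.

7. Compare the arms with Welch's t test. Back-transform the difference and its 95% confidence interval to give an approximate fold reduction, and state the housing and any deaths in your report.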